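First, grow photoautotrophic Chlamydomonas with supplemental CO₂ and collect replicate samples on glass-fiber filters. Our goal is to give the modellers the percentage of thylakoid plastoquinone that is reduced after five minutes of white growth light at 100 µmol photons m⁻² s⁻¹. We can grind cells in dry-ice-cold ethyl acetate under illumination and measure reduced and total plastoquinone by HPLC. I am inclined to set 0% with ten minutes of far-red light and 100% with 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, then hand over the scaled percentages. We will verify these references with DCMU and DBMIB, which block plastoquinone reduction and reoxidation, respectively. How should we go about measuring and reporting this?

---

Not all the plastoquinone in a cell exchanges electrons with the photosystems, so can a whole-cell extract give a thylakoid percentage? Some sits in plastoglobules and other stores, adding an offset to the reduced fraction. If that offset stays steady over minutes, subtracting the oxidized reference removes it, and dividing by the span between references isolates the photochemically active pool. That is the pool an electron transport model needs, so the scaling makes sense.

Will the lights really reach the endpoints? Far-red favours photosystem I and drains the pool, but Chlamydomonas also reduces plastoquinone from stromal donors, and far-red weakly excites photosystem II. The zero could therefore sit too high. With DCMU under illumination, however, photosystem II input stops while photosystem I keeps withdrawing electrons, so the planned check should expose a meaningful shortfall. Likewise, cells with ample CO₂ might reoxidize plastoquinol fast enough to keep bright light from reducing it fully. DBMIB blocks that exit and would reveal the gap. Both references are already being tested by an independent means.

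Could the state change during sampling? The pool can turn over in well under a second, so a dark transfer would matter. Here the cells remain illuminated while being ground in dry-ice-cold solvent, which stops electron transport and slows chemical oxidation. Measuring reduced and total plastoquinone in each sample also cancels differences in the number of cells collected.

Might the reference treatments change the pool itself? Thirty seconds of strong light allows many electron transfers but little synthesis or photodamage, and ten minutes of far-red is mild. What about the sample, though? It spends five minutes in the light, while its supposed ceiling is set in half a minute. Any movement between thylakoids and stores has ten times longer to bring fresh molecules to photosystem II. A brief DBMIB check would miss that, so the steady offset on which the scaling rests remains untested.

Without an exchange rate, I can only suspect a problem. It took measurements in this alga, still few in number, to show that five minutes of moderate light can reduce roughly two-thirds of all its plastoquinone, while brief saturation reaches about half. Storage exchange is the suspected explanation. A scaled result could therefore land well above 100%, which no literal pool percentage can do.

I would extract as planned and report reduced over total plastoquinone as the main result, alongside both references. Tell the modellers that the scaled figure is an uncapped index and cannot be read as a thylakoid percentage. Add samples at one and ten minutes to reveal continued reduction. An overshoot seems likely, although its size depends on the culture.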